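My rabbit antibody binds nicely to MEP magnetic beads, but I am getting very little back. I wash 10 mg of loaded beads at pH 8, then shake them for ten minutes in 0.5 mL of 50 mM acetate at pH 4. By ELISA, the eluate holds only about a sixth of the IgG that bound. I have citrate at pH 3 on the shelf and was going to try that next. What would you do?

Stay at pH 4 and try 0.5 M acetate first. With beads as crowded as yours, 20 mg/mL, buffer strength can count for more than extra acidity. Combine roughly 0.08 M sodium acetate with 0.42 M acetic acid, adjust the pH, and shake for ten minutes. Keep the full 0.5 mL, because less liquid lowers release. You may recover about three quarters of the bound IgG, though with more albumin. This does not work equally well everywhere, so test 0.05–1 M on aliquots by ELISA and gel, and keep the weakest that suffices.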